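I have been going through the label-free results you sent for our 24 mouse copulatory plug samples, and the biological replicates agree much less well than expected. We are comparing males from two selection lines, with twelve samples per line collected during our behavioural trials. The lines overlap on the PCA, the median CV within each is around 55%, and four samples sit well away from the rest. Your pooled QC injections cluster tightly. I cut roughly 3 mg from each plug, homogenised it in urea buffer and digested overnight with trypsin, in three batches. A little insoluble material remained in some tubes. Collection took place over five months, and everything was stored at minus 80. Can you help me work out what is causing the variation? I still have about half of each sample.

The likeliest cause is uneven extraction, followed by differences in which part of the plug you cut. The tight pooled QCs put the variation before injection.

- Plugs are crosslinked by transglutaminase, and urea cannot break those bonds, so each tube may have released a different fraction. Suspect this if the outliers had residue, low peptide yields or unusual SVS1, SVS2 and SVS3 signals. The fix is to digest the whole suspension.
- A 3 mg piece may be unrepresentative, particularly as the surface carries female material. Look for raised keratins, lactoferrin, neutrophil proteins or haemoglobin. Rinsing and powdering the plug before subsampling should help.
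- Digestion may have differed between batches. This would show as batch clustering or different missed cleavage rates. You can include batch in the model, provided both lines were represented in each.
- Time inside the female and the male's recent mating history can alter composition. Check your trial records and include these as covariates. Storage at minus 80 is unlikely to matter.

Before using more material, colour the PCA by residue, batch and time to collection, and see which proteins separate the four outliers. Check too that the CVs came from normalised, unlogged intensities.

Then test a revised preparation in duplicate on two outliers and two typical samples. Rinse briefly in cold PBS, grind frozen, and sonicate about 2 mg in 0.1% RapiGest with 50 mM ammonium bicarbonate. Heat at 80°C for ten minutes, reduce and alkylate. Digest overnight with shaking, using trypsin at about 1:50, then add a second dose for four hours. Only then acidify, spin and equalise peptide loading.

If duplicates agree within about 20% and the outliers move in, redo all 24 in one randomised batch. If duplicates agree but the outliers stay apart, those plugs really differ, and should stay in unless you find a collection fault. The lines may also be similar overall, so test individual proteins even if the PCA still overlaps.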